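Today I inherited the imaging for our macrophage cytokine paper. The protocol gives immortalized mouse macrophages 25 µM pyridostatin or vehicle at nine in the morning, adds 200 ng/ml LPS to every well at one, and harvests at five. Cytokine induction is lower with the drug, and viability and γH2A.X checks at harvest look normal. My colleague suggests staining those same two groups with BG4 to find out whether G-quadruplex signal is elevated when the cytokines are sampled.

Before I copy the protocol, I should check the order of addition. LPS can erase the BG4 increase when it reaches macrophages ahead of pyridostatin or along with it, even though giving the two together still suppresses cytokines. With either schedule, I would need to demonstrate stabilization using drug and vehicle in unstimulated cells.

Here the drug goes in at nine and LPS follows at one. That is a four-hour head start, and an increase established in that way is expected to survive later LPS. The vehicle is matched, and the cytokines were measured on the same timetable. My colleague's comparison suits the question, so I will use it.

1. I will seed the same line on coverslips at the density used for the cytokine work.
2. I will add 25 µM pyridostatin or vehicle at nine, followed by 200 ng/ml LPS in both groups at one. Viability and DNA damage have already been checked for this exposure.
3. At five, I will fix and permeabilize the cells, block them, and apply BG4, its detection antibodies and a DNA counterstain. One spare coverslip will go without BG4 to show the background.
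4. I will select fields in the DNA channel and capture both groups with the same unsaturated settings.
5. I will segment the nuclei, measure BG4 intensity in each, and divide the drug group's average by the vehicle group's average.
6. I will complete three independent experiments and report one ratio from each, since nuclei on a shared coverslip are not independent replicates.

If the ratios are consistently above one, I can write that G-quadruplex signal is elevated in pretreated, LPS-exposed cells at the time of cytokine sampling. I will not claim that this causes the cytokine reduction, because staining cannot settle that. I can book the microscope with the design unchanged.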